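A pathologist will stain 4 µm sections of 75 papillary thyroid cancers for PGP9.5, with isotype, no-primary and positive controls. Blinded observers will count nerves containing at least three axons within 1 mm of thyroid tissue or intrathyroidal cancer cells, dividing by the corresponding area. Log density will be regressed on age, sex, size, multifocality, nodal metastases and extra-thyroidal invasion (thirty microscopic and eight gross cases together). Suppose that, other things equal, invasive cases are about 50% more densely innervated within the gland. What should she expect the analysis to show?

One thing to consider is whether grossly invasive tumours could look more innervated simply by engulfing nerves outside the gland. Her counting rule largely prevents that, because it is anchored to thyroid tissue and intrathyroidal cancer, so tumour extending into surrounding tissue does not carry the counting zone with it. Some nearby external nerves will fall within the 1 mm margin, but that happens in both groups. Only eight of the 38 invasive cases are gross, and they would need roughly sevenfold inflation to produce a 50% group difference on the log scale by themselves. Even doubling their counts would add only about 16%.

The other question is precision, since nerves of three or more axons can be sparse in a thin section. With 38 invasive and 37 non-invasive cases, a residual standard deviation of 0.5 in natural log density would give a standard error of roughly 0.12, while a deviation of 1.0 would give roughly 0.23. Correlation of invasion with size and nodal metastases will raise these somewhat. The effect would usually be detected in the first case and could easily miss significance in the second, although the expected estimate is the same.

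She should expect a positive adjusted coefficient for extra-thyroidal invasion of about 0.41 using natural logs, or 0.18 using base ten, corresponding to roughly 1.5 times the geometric mean nerve density. Whether its confidence interval excludes no difference will depend on the scatter between cases. Dropping the eight gross cases should leave a similar estimate with a slightly wider interval. That would support an association between innervation and invasion, without establishing which drives the other.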